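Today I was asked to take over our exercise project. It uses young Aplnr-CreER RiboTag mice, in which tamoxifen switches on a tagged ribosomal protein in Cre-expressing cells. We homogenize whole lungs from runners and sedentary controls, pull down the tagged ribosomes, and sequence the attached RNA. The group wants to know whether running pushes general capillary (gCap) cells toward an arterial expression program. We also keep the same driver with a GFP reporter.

The beads will collect ribosomes wherever the driver was active. That means mostly gCap cells, plus some artery and vein cells, even in large vessels. Sections put that minority at around one labeled cell in twenty-five, but may miss tiny vessels, and I don't know its share of our RNA. More Gja5 could therefore just mean a larger arterial contribution. Abundant Gpihbp1 can't establish purity, especially as labeled venules express it.

I'll describe the pulldown as gCap-enriched and follow up in the GFP mice. A plain CD31⁺ GFP⁺ sort would inherit the same mixture, so I'll try adding CD157 exclusion and Kit-high selection, with fluorescence-minus-one controls. These gates are unproven. I need to compare parent, retained and rejected fractions in both groups, looking for loss of Slc6a2, Amigo2 and Gja5 with Aplnr preserved.

Because arterial genes are also my readout, I want single-cell profiles and tissue staining to show which cells express them. Until then, I won't claim that capillaries have changed identity.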